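An anatomist testing brain-alignment software naturally assumes that any gap between its answer and an expert's landmarks is the software's fault. But the gap includes the expert's error, which may be much larger. Marking the slices again gives false comfort, because an expert can make the same mistake twice.

In general, a combined total exaggerates any one contributor, and a reassuring control may miss the others.

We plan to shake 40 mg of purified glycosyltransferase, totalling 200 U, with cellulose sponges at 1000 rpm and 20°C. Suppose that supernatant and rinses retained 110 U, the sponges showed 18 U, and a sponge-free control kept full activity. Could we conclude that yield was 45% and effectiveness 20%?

Both figures treat the missing 90 U as having a single explanation, so any additional one would distort them.

| Role | Brain alignment | Enzyme loading |
|---|---|---|
| Measured total | Landmark gap | Activity lost |
| Wanted part | Software error | Binding |
| Hidden part | Expert error | Inactivation in solution |
| Inadequate check | Repeat marking | Sponge-free control |

Thus 45% is only an upper bound on yield, and 20% a lower bound on effectiveness. Agitated sponges can inactivate enzyme that remains dissolved, despite a stable control, and each figure can be off about twofold.

**What to do.** The anatomist needs simulated slices with known positions, whereas a pure enzyme can be tracked in the real sample by its protein.

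- Measure protein before loading and in supernatant plus rinses, using buffer shaken with sponge as the blank.
- Look for precipitate, which would count as bound.
- Base both results on the protein removed. If that were 9 mg, worth 45 U at the original 5 U/mg, report a yield of 9/40, or 22.5%, and an effectiveness of 18/45, or 40%.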